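Dear colleague,

You might think that an antibody had broken up HIV's three-part envelope protein if electron micrographs showed it attached only to lone subunits. Yet for some antibodies, neighbouring subunits probably just cover the site in the closed assembly. A version that opens more readily can reveal intact assemblies with antibody attached.

Similarly, routine fixation can leave hippocampal neurons unstained for nitric oxide synthase, making an accurate genetic label seem to mark the wrong cells. Brief, weaker fixation reveals many more, probably because fewer sites are obscured. In both cases, the target's surroundings seem to decide whether it is seen. Now to your plan.

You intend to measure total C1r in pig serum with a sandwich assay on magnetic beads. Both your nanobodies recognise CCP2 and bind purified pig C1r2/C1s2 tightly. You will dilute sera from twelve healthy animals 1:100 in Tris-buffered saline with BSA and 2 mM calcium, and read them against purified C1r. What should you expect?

Your standard is free protein, while your analyte belongs to a larger structure, and a surface facing inward contributes no signal. C1q and C1s surround C1r much as neighbouring subunits surround the envelope site. I suspect that you will get a handsome standard curve and pigs that seem nearly devoid of C1r. Gentler handling won't help as it does with fixation, because this cover is already present in blood.

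In human serum, CCP2 nanobodies can fail at 1:100 despite tight binding to the purified tetramer, probably because assembled C1 conceals their epitopes. Pigs and beads need their own test. Don't count on dilution to separate the complex. Prepare a second diluent with 5 mM EDTA and no calcium, and run serum and standard in both. If only the serum gains signal, adopt EDTA throughout.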